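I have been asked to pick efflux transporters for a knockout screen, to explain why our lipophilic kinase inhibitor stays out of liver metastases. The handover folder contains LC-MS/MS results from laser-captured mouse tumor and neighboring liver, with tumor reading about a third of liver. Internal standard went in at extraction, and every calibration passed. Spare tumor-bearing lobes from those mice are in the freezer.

The internal standard arrived only at extraction, so it cannot reveal dissection losses or unreleased drug. These can differ enough between tissues to reverse a ranking, and I may have no exclusion to explain. I will first homogenize trimmed metastases and liver from the same mice. For each tissue, f is the geometric mean of the per-mouse ratios of captured to homogenate concentration. I will multiply the tumor-to-liver ratio by f(liver) / f(tumor), propagating both uncertainties. I will choose transporters only if the deficit survives.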